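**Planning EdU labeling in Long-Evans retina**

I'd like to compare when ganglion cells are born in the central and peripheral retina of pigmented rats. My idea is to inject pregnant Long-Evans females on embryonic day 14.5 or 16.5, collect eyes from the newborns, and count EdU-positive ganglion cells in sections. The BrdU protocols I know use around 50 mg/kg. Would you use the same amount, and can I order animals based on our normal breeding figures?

Start with one 25 mg/kg injection in just two or three dams. In Sprague Dawley rats, going above that dose gives smaller litters, probably because EdU is toxic, so your breeding figures could overpromise at 50 mg/kg.

Compare live births with untreated Long-Evans records. Stain retina from one pup per litter using fresh click buffer, and include its cortex as a positive control. If both are dim, sort out detection before adding EdU. If they are bright but litters are small, try 10 mg/kg with vehicle-injected controls. That may or may not recover pups, and evidence for its visibility is anecdotal, so confirm that your cells remain countable.

Is 25 mg/kg sure to work for you? No. It largely preserves litters and birth dates neurons in Sprague Dawley rats injected once between E12.5 and E17.5, but equal tolerance in Long-Evans hasn't been shown. Order only the pilot animals now, and commit to 25 mg/kg if their litters and retinal labeling are both good.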